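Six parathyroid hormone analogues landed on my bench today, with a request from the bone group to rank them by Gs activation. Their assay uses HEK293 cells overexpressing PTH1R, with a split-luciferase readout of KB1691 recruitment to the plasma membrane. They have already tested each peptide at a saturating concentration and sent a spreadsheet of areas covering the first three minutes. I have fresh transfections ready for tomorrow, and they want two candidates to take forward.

I cannot rank from that spreadsheet yet. PTH1R couples to Gq/11 as well as Gs, and KB1691 can report activity from either despite its reputation. At the surface, the Gq/11 part tends to come early and fade, so a three-minute window could favor the wrong peptides.

Tomorrow, half my suspension gets the Gq/11 blocker YM-254890 at 1 µM for 30 minutes at 37°C, and it stays in during measurement. The other half gets matching 0.1% DMSO. After five minutes of baseline, I will challenge both halves with each analogue or vehicle and follow them for half an hour.

With L/L₀ as luminescence over the well's mean baseline, my response within each half is mean(L/L₀, analogue) − mean(L/L₀, vehicle). I will look over the whole traces, then rank by the area remaining under inhibitor. The gap between halves gives only a rough Gq/11 estimate, since the pathways may interact.

I know of evidence for this sensor behavior only with VIPR1 and A2B. My paired traces will show whether it matters for PTH1R.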